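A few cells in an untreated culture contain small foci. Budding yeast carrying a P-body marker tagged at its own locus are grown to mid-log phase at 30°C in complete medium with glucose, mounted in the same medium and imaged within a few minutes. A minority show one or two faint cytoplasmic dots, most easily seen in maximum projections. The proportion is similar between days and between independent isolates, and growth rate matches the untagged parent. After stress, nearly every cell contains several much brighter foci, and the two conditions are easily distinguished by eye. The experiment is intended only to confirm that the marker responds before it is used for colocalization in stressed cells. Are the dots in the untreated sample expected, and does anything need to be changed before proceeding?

Yes, the dots are expected, and nothing needs to change. Unstressed yeast in mid-log phase have a few small P-bodies, and markers such as Dcp2 and Edc3 commonly show one or two faint foci in some cells. Stress makes them brighter and more numerous, as seen here. The agreement between days and isolates, together with normal growth, gives no reason to suspect the tag or the handling.

The marker has passed its check, so go ahead with the colocalization using the same growth and mounting routine. Set the exposure on stressed cells so that bright foci don't saturate, and keep an untreated image at the same settings to document the baseline. Mount stressed cells in their stress medium, since P-bodies can dissolve within minutes of returning to fresh glucose medium. Acquire both channels at each z position to limit movement between them, and judge overlap in individual planes, because projections can superimpose foci at different depths.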